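Kynurenine can look nearly inactive in a standard macrophage assay because the cells must first convert it into something else. In mouse macrophages polarized toward M2, its downstream product quinolinate raises CD206 and makes the cells suppress CD8 T cells within the usual 6–7 days. Equimolar kynurenine does little by then, but produces both effects, more weakly, by days 9–10. Stopping at a week largely misses its activity, and crediting the late response to its known receptor, the aryl hydrocarbon receptor (AhR), overlooks a required step. Watch for this whenever you add a metabolite to cells that can process it, especially if the response takes days or lags behind the response to a downstream product.

The delayed effect depends on the macrophages metabolizing kynurenine through kynurenine 3-monooxygenase (KMO) and kynureninase. Inhibiting KMO blunts the response and deleting kynureninase removes it, while added quinolinate bypasses both blocks. Macrophages make quinolinate from kynurenine, so quinolinate is the likely mediator, although an intermediate such as 3-hydroxyanthranilate could carry some or all of the effect.

Read these cultures at days 9–10 as well as days 6–7, with precursor and product side by side. A workable concentration is 20 µM for each. Measure T-cell suppression alongside CD206; five T cells per macrophage is a workable ratio.

Before assigning a receptor, test for conversion by culturing cells with vehicle, kynurenine or quinolinate, each with and without the KMO inhibitor UPF648, or in wild-type and kynureninase-knockout macrophages. At days 9–10, measure CD206 and viability, and confirm that the block lowers quinolinate in the kynurenine-treated medium. If kynurenine loses activity while quinolinate keeps it, the response depends on conversion.

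Added quinolinate also raises CD206 in the IC-21 line, microglia-derived cells and M1-polarized macrophages. It does not change CD209 in M2 cells or the differentiation of regulatory T cells or myeloid-derived suppressor cells, so those readouts will miss its activity. Kynurenine's delayed, conversion-dependent effect is known in mouse bone marrow macrophages grown with GM-CSF. Human macrophages, M-CSF-derived macrophages and other metabolites may behave differently, so run the same check there, with the matching enzyme and product. A later readout, timed from measured conversion, is the first thing to try.

Do not call kynurenine inactive in macrophages until you have read it at days 9–10, and do not credit a slow response to its own receptor until that response survives a verified block of conversion.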